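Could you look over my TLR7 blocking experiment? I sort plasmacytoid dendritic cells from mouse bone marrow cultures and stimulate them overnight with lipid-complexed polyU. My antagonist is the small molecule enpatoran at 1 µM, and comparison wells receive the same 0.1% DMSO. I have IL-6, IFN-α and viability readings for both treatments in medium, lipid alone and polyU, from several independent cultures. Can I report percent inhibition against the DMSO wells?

Your antagonist is a small molecule, which makes matched DMSO the right reference. You can use the ordinary calculation.

Extra control validation matters when the antagonist is a phosphorothioate oligonucleotide such as IRS661. Its customary 15-mer control can, on limited evidence, stimulate mouse plasmacytoid dendritic cells and inflate IL-6 while seeming inert on agonist-driven IFN-α. That experiment calls for an equimolar scramble checked on every cytokine, with and without agonist. Your comparison wells contain no control oligo, so that source of error is absent and there is nothing more to order.

1. Convert the readings to concentrations, checking that stimulated samples fall within each standard curve. Dilute and rerun any that exceed it.
2. Compare viability between drug and DMSO wells, since losing cells would also reduce secretion.
3. Look at the medium and lipid-only wells as you normally would, and confirm that polyU gives a clear response above them.
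4. Average technical replicates within each culture. For each cytokine, subtract that culture's unstimulated DMSO value from both its stimulated drug value and its stimulated DMSO value.
5. Calculate percent inhibition as 100 × [1 − (corrected drug response / corrected DMSO response)]. Keep IL-6 and IFN-α separate, because they need not be equally sensitive.
6. Plot the estimate from each culture, and report the mean with a confidence interval. Count independent cultures as your replicates, and keep treatments paired within culture in any statistical test.

In the figure legend, state the drug concentration, the DMSO percentage and the stimulation time. Describe the result as inhibition of the polyU response at 1 µM, since a single concentration does not give an IC50. Provided viability and the standard curves are satisfactory, the data you already hold answer your question.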